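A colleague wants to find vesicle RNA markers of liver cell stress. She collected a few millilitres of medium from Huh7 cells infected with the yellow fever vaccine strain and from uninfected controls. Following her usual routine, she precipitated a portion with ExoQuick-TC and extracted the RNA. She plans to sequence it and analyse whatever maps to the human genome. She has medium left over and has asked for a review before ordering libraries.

Flavivirus particles precipitate alongside vesicles, but they break open more readily when warmed. Her current extracts therefore probably include virion contents. Viral genomes will consume reads, and any human RNA travelling with virions will pass her mapping filter as a candidate marker.

I recommend starting again from the remaining medium, controls included. After clarification (5,000 × g, 1 hour, 4°C), she should add RNase A to 1 U/mL and only then incubate at 56°C for an hour, with no detergent. The enzyme destroys RNA as virions release it, while intact vesicles keep theirs covered. Warming without enzyme would leave some viral RNA behind. She should then spin out denatured serum protein (3,000 × g, 15 minutes, 4°C), precipitate the supernatant, and dissolve the well-drained pellet straight into strong denaturant.

Support comes from West Nile virus, so yellow fever needs a pilot under normal containment. She should test untreated, heated and fully treated pellets by plaque assay and viral RT-PCR, and check that vesicles and several host RNAs survive.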